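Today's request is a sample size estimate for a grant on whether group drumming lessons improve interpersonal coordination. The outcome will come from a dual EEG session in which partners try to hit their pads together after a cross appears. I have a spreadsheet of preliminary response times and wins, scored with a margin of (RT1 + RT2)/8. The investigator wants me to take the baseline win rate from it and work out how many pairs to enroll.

My estimate is only useful if that baseline measures coordination. Under this margin, two people who both strike as soon as possible can win repeatedly, just because their reaction times resemble each other. Enrolling more pairs will not fix that. I will plot the times and rescore people who never played together, to see whether real partners do better.

For the grant, I will propose a speed penalty. Each RT, in seconds from the cross, gives A = (exp(RT) − 1)/2.5 when below 1.6 s, and A = RT otherwise. Pairs win if their raw gap is smaller than (A1 + A2)/8. They will hear that fast responses make winning harder, but never the equation or its breakpoint. I will include 5 s of planning, a 6 s deadline, and penalties for premature or absent strikes.

Rescoring the spreadsheet cannot show how people would play after that warning, so I need a fresh baseline. Since other labs' findings are mixed, that pilot must also confirm that coordinating beats deliberate racing. Then I can calculate enrollment.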